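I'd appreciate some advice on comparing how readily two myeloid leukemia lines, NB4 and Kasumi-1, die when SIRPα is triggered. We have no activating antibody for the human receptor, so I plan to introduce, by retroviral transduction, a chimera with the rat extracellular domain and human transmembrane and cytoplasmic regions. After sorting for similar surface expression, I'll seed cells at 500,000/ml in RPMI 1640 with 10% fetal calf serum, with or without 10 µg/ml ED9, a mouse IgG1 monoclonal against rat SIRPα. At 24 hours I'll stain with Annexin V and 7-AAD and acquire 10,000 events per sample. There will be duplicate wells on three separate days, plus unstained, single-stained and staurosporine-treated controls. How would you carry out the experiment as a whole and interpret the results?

Besides binding your chimera, ED9 could act on the cells in other ways. However, 10 µg/ml is only about 67 nM, an ordinary dose at which mouse IgG1 is unlikely to kill cells lacking its target. Its Fc can engage CD32 on myeloid cells and might alter receptor clustering, but that is more likely to adjust a response than create one. An isotype control and ED9-treated empty-vector cells will cover nonspecific killing.

The antibody's buffer comes along too. A 1 mg/ml stock containing 0.09% azide would contribute roughly 0.14 mM, probably too little for much death in 24 hours. A tenfold more dilute stock could matter, so use a preservative-free, low-endotoxin preparation. The medium, serum and seeding density should support both lines comfortably for a day.

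Handling can also affect Annexin staining. Polybrene and sorting stress membranes, but this should fade after a week's recovery. These suspension cells need no trypsin or scraping, and gentle pipetting with calcium-containing, EDTA-free binding buffer should preserve the readout.

I would transduce, sort and rest both lines, then confirm similar surface expression and good viability in log-phase cultures. If you sort with ED9, the rest also lets bound antibody clear. Run chimera and empty-vector cells side by side with medium, isotype or ED9. At 24 hours, collect each entire well, stain and acquire promptly, setting gates for each line and retaining shrunken cells. Report Annexin-positive cells with and without 7-AAD uptake, then compare the total increase over isotype between lines, using each day's averaged duplicates.

The design should answer your question. Extra death confined to ED9-treated chimera cells indicates killing through the introduced receptor, and a consistently larger increase identifies the more susceptible line at this dose and time, although native SIRPα responding to CD47 may behave differently.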